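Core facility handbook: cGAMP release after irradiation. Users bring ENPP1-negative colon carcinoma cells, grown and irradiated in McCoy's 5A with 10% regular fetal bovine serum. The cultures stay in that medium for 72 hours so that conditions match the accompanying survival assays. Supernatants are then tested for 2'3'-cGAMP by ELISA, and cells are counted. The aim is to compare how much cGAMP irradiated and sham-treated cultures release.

1. Plan for breakdown in the medium. The expectation changes with charcoal-stripped FBS, which can lack cGAMP-degrading activity and so make protection unnecessary for ENPP1-negative cells. These cultures contain regular FBS, whose soluble ENPP1 is active, so the customary precautions apply.
2. Add an ENPP1 inhibitor to both groups at the start of the collection period. Adding it only at harvest cannot recover what was destroyed over three days. The question concerns release, so blocking hydrolysis sacrifices nothing you need to measure.
3. Incubate a known cGAMP spike in cell-free medium with inhibitor for the same 72 hours. A final-to-initial ratio near one shows that protection lasted. If it falls short, increase or renew the inhibitor.
4. Harvest on ice, spin out debris and freeze promptly to limit further changes.
5. Assay neat and fivefold-diluted supernatant against standards in matching inhibited medium, since the amount released is unknown.
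6. Multiply the dilution-corrected concentration by medium volume and divide by cell count before comparing groups, because irradiation changes cell number.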